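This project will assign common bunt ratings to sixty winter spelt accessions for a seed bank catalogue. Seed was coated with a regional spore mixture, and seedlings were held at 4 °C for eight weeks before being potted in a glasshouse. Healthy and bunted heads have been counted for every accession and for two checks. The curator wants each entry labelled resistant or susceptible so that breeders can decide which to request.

Most analysts would begin by labelling everything above 10% susceptible. We will reserve that boundary for field data. In bread wheat, extended constant cold followed by indoor culture can push field-resistant lines past it, even when checks and overall rankings look normal. The evidence is slight and may not extend to spelt, so we will check directly.

Glasshouse counts will provide only a rough ranking and a shortlist of strong resistance. All accessions and checks will receive the same spores, at 0.75 g per 100 g of seed, for two autumn sowings into 5–10 °C soil. Each sowing will have two randomized blocks with approximately 140 plants per plot.

The outcome will be 100 × heads with any bunt / all heads. Repeated field values above 10% will define susceptibility. Values consistently at or below 10% will define resistance, provided the susceptible check reaches 50%. Ambiguous entries will be resown outdoors.

We will tabulate both verdicts for each accession without rescaling. Entries failing only indoors will be listed as field-resistant to this inoculum and possibly environment-sensitive.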